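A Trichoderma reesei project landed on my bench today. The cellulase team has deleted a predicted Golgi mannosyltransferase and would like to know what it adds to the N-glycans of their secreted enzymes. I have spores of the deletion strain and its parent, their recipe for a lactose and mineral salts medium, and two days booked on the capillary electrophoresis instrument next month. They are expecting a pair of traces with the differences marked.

A pair of traces will only answer this if the parent makes the enzyme's product in my flasks. Mineral medium would give a clean background, but it could also leave the gene idle. That is the likely reason wild-type Aspergillus fumigatus has detectable Och1-dependent glycans in Sabouraud broth and none in minimal medium. The inducing ingredient is unknown, and I can't assume Trichoderma responds alike, so choosing media comes first.

I'll pilot their recipe alongside Sabouraud and another peptone-based broth. A litre of Sabouraud takes 40 g glucose, 5 g pancreatic casein digest and 5 g peptone, at pH 5.6. I'll avoid yeast extract because it brings mannoproteins. Three days at 37 °C is a working condition for A. fumigatus, so I'll use our usual Trichoderma temperature instead. Glucose represses cellulases, which means I must also check protein yield.

Next I need a third strain, with the gene returned to the mutant under a constitutive promoter. It will show what the enzyme can make, though possibly in unnatural amounts. All three strains will share one batch of each medium, and an uninoculated flask of each will go through the whole preparation.

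I'll release glycans from total secreted protein, since an unchanged gel band from one cellulase would settle nothing. I'll run Man5GlcNAc2 through Man9GlcNAc2 standards and read far past the last one. A peak gets marked only if it occurs in the parent, is missing from both mutant and blank, and returns on complementation. Naming its structure will take mass spectrometry and mannosidase digestion.

Should extra peaks turn up only with constitutive expression, I have an active enzyme and need to try more media. Should all three strains agree, I'll measure expression and look for redundant transferases before telling the team that the gene contributes nothing.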